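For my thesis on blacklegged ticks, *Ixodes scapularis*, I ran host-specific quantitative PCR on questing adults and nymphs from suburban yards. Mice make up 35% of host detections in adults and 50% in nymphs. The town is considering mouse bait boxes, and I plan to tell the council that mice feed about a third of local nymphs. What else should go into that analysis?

Quoting a third could credit mice with feeding nymphs when they actually fed those ticks as larvae. An adult can retain its larval host's DNA across both molts. That older meal may register about as frequently as the nymphal one and can be the only signal, so even mouse-only adults have an unresolved stage. Adults with two hosts may be showing both meals.

Use the 50% from questing nymphs as the mouse share of detected larval meals, L. With the adult share A, the nymphal share is roughly (A − fL)/(1 − f), where f is the unknown larval fraction of adult detections. Assuming comparable cohorts and detectability, you get 35% at f = 0, 20% at f = 0.5, and zero at f = 0.7. Exclude higher values, which give negative shares. Your claim does not hold across this range, so count nymphs on trapped animals before advising the council.

Persistence is thinly documented in *Ixodes ricinus*, and other labs' findings vary. Verify it in blacklegged adults whose two meals came from different known species.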